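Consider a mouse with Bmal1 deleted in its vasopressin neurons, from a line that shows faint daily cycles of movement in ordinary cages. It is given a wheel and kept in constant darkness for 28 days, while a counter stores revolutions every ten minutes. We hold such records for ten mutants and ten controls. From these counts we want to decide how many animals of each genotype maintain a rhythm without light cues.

A chi-square periodogram folds counts at a trial period and measures variation among phase averages. If only a fraction f of days cycle, with amplitude A, the folded amplitude is roughly fA, which can remain significant. Despite their home-cage rhythms, most such mutants lose wheel rhythms around days 10–20, leaving f near one half. Persistence therefore requires its own test: score days 1–10 and 19–28 separately, and count rhythmic animals in each. Evidence across labs is mixed, so verify any loss on your actograms, with controls passing and mutants still running.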